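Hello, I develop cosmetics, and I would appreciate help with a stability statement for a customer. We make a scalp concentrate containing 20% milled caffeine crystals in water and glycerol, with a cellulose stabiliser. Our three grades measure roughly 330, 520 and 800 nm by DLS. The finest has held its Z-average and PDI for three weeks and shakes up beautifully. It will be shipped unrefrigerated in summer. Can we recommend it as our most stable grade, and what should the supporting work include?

Please hold that recommendation until you have done microscopy. Caffeine is soluble enough to migrate from fine particles onto growing needles, which DLS can miss and shaking will not reveal. Your finest grade may be the most vulnerable in a hot lorry. At present, you can state only that mean size changed little and crystal growth was not assessed.

1. Examine fresh, redispersed, undiluted samples of every grade at 200× and 500×. Photograph a set number of fields, and prevent drying, which itself produces crystals.
2. Count any batch with needles above 2 µm as an initial failure, and leave it out of the storage analysis.
3. Store the others sealed at room temperature and 40 °C for ten days, then reexamine them. Repeat DLS using caffeine-saturated vehicle filtered at 0.1 µm.
4. Reject every batch with needles. If that is all of them, try gentler milling and more stabiliser.
5. Confirm your choice on independent batches and in the finished product.

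Evidence for this screen across materials is limited, so keep examining retained samples. Shelf life will need longer storage.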